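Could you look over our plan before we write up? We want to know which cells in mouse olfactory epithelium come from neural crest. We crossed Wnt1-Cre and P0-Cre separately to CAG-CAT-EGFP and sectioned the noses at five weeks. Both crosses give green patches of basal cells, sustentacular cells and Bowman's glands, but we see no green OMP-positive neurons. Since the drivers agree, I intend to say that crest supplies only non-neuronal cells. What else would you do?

Hold that conclusion, because both crosses share one reporter's blind spots. CAG-CAT-EGFP can leave postnatal receptor neurons dark beside labelled neighbours with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset of them.

1. Start crossing your drivers to ROSA26-lacZ now. Changing the locus and promoter matters most. Score neurons with this reporter and keep EGFP for comparison.
2. Cross each reporter to a germline Cre. At five weeks, divide labelled marker-positive cells by all marker-positive cells for each type. Wherever this falls well below 100%, a negative is uninformative.
3. That control tests expression after early recombination. If your driver acts later, also confirm recombination using a Cre known to act in the relevant cells at that stage. Trust a negative only when both conditions hold.
4. Detect both reporters with antibodies, setting thresholds on identically processed Cre-negative tissue. Anti-β-galactosidase with tyramide amplification works alongside OMP staining.
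5. Sample throughout the septum and turbinates, since clusters lie far apart. Report fractions by animal, cell type and reporter.
6. Examine the neurons above labelled basal cells. If these expected progeny are uniformly negative, suspect the reporter.
7. If the reporters disagree, sort the unlabelled neurons and test for the recombined allele by genomic PCR. Its presence indicates failed expression or detection. Its absence does not prove that Cre was never there.
8. Before claiming crest ancestry, confirm positives with both drivers on the validated reporter, look for local Cre expression, and ideally trace cells without Cre. Avoid relying on P0-Cre for ensheathing cells, which express P0 themselves.

The evidence for this discrepancy is qualitative and rests on one driver, and other labs' results are mixed, so see whether it holds in your colony. CAG silencing is plausible but unproven. Differences in staining sensitivity or recombination efficiency could also explain it.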